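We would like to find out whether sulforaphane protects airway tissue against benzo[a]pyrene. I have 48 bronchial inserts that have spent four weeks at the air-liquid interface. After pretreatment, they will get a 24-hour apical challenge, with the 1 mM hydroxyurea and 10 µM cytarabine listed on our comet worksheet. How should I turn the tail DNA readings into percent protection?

A percentage calculated from that design could misstate protection, because those inhibitor concentrations damage differentiated controls and shrink the response you divide by. First titrate downward around 0.25 mM hydroxyurea and 2.5 µM cytarabine, supplied basally. These amounts rest on limited evidence, so confirm that controls stay near 20% tail DNA while about 0.57 µg/cm² benzo[a]pyrene remains detectable. Then calculate protection as 100 × (1 − A/B), where A and B are the increases with and without sulforaphane, each measured above its matching inhibitor-treated vehicle control.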